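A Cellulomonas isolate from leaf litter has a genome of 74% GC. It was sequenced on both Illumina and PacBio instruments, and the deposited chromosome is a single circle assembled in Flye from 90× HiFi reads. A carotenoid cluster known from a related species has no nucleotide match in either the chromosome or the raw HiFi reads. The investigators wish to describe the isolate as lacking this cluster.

They may do so. False absences arise at extreme GC when a hybrid assembler starts from short reads and inherits gaps in their graph, sometimes losing entire clusters. Such assemblies need a nucleotide comparison with an independent long-read assembly, polished where necessary. Here Flye used only accurate long reads, so Illumina gaps could remove nothing, and the raw reads agree. Report the cluster as absent and name the method. Findings on hybrid completeness vary among laboratories, so make that comparison yourself whenever a genome like this is built from short reads first.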